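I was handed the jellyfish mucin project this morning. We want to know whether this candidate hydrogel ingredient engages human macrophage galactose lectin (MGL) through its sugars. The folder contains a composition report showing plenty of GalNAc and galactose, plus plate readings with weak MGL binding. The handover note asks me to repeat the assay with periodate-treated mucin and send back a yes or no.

What would count as a no? I am tempted to say an undiminished signal, but periodate only attacks vicinal diols. Any 3-substituted galactose or GalNAc will survive, and damage to its neighbors might expose it. With weak binding and plentiful sugar, I should allow for an increase.

Galactose-containing hemocyanins can gain MGL binding this way while losing mannose receptor binding, even though PNGase F leaves their MGL signal alone. The mechanism is unsettled, so I need to measure the direction for mucin.

I will coat native mucin, mock-treated mucin, and a periodate dose series. I will include a PNGase F digest, but no change there would tell me little, because the enzyme leaves O-glycans attached. Labeled lectins of several specificities will show what remains in the wells.

If MGL climbs, I will try other Fc-tagged receptors on that preparation and MGL on an oxidized nonbinding glycoprotein. Then I will reduce the aldehydes and test EDTA and GalNAc inhibition. Selective, inhibitable binding would support sugar recognition of the treated material. My answer about native mucin needs its own inhibition wells.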